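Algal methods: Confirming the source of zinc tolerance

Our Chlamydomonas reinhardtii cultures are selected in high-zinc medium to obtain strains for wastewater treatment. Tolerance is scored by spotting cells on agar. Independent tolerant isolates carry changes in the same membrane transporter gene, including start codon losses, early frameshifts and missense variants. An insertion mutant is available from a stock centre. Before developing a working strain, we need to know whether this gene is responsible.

Every one of these isolates still carries nearly all of the transporter's coding sequence. Complete loss is therefore unproven, and a knockout could be zinc sensitive even if these variants cause tolerance. Evidence for such reversals is limited and comes from yeast, so check directly.

1. **Recreate several exact variants at the parent's native locus.** Include a missense change and an apparent null, and match any marker in the control. This step takes priority because it tests what was selected.

2. **Keep knockouts as comparators.** The stock mutant is a different allele and cannot exclude the gene.

3. **Spot tenfold dilutions of parent, edited lines, tolerant isolates and any knockout on the selecting zinc medium and normal medium.** Other metals or reporters can show agreement that disappears on zinc.

4. **Accept a variant as sufficient if it reproduces its isolate's tolerance.** Substitute a knockout only if it also matches on zinc.

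5. **Cross the isolate to a compatible wild type.** Tolerance that segregates two to two with the variant supports a single locus, and the progeny help locate other contributors if editing falls short.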